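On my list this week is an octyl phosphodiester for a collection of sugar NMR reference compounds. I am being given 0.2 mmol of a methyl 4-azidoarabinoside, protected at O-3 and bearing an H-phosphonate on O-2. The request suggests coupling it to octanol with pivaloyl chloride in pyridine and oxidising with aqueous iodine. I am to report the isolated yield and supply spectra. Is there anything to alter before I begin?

The azidoarabinose makes me pause. With the axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate, these reagents can leave pyridine attached to the anomeric carbon, giving an N-glycosyl pyridinium salt as a major by-product. For that compound I would use 2,6-lutidine in both the coupling and the oxidation.

However, that reaction involves losing a phosphorus group from C-1. My compound is a methyl glycoside, and its H-phosphonate is on O-2. The parent sugar is the same, but there is no anomeric phosphorus group to lose. I have the H-phosphonate of an ordinary secondary alcohol, for which pyridine is the normal choice. My steps are therefore the familiar ones.

1. I will check the starting material's spectra against its label, as I would for any sample handed to me, and keep its ³¹P spectrum for comparison.

2. I will dry the H-phosphonate by evaporating dry pyridine from it, since water would consume the activator.

3. I will dissolve it in fresh dry pyridine under inert gas, add the octanol, and then add pivaloyl chloride, using the amounts in our standard procedure.

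4. I will follow the coupling by ³¹P NMR, watching the monoester give way to the H-phosphonate diester. Two product signals would be unsurprising, because phosphorus becomes a stereocentre at this stage.

5. Once coupling is complete, I will add our usual iodine solution in pyridine and water, and confirm that the intermediate has become the phosphate diester.

6. I will quench the remaining iodine with thiosulfate, extract the product and purify it by chromatography.

7. I will dry and weigh it, calculate the yield from the 0.2 mmol charged, and record the NMR and mass spectra for the collection.

Nothing about this substrate calls for a different base or a side-by-side solvent comparison. I am following the request as written, with pyridine in both stages.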